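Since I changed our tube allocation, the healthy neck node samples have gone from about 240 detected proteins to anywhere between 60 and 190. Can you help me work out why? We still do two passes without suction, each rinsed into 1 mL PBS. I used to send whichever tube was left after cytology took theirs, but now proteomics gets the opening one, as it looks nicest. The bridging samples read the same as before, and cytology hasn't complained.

Most likely, the opening pass looks nicest because it collects least, and your leftover tubes were often second passes. I'd consider these causes in order:

1. Without suction, pass one tends to give lower, more variable protein yields, so after dilution into 1 mL many proteins drop below detection. Pass two may do better because it samples already disrupted tissue.
2. Less likely, your old tubes were bloodier, inflating the count with blood proteins. If so, judge yield by node markers instead.

The size of the pass difference is uncertain, so assay both separately from about five participants, comparing detected counts, total protein, hemoglobin, albumin and a lymphoid marker such as CCL21. Include an identical needle filled with finger-prick blood, rinsed and spun the same way. More CCL21 and more proteins absent from that control support better sampling, while more hemoglobin and albumin alone suggests blood.

Meanwhile, send proteomics the first rinse of pass two, even if it's reddish. If cytology agrees, spin the fresh rinses separately, cold at 400 g for five minutes, and give them the pooled pellets. Don't pool supernatants, as that dilutes the richer one. Record pass number, and flag the first-pass samples in your analysis.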